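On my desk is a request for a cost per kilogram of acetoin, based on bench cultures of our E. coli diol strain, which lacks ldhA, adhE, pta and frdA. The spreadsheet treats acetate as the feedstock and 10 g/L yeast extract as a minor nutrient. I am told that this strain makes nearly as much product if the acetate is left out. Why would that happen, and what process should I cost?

It happens because yeast extract is itself a substrate. It supplies amino acids and other usable carbon, and in aerobic cultures of this strain it accounts for nearly all the acetoin and butanediol. The spreadsheet therefore has the wrong feedstock. Deducting the background would just leave me dividing costs by almost nothing.

I need fresh cultures in vitamin-supplemented defined medium, with 5 g/L acetate and a single initial 0.88 g/L of aspartate. That works, although the reason is unsettled. Aspartate might protect against acid stress, or it might make up for a growth defect caused by the deletions. My estimate needs neither explanation.

I will subtract matched acetate-free cultures, since nearly a third of the titer is still background, and anticipate about 0.25 g/L net for the two products combined. That difference tells me what buying acetate achieves. For cost per kilogram, I will divide all costs, including aspartate and vitamins, by recoverable acetoin alone. I will build the estimate on those new cultures and retire the current spreadsheet.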